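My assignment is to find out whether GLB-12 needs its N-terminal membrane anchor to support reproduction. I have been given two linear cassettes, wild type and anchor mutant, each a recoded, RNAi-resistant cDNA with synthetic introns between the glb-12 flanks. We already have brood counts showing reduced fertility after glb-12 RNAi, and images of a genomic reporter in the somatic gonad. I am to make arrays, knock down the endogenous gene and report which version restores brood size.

A failed rescue tells me about the anchor only if the protein was made in the right tissue. Both cassettes have lost the native introns, without which glb-12 flanks will not drive the somatic gonad, whatever synthetic introns are included. I could end up calling an absent protein nonfunctional.

Neither cassette needs rebuilding. From genomic DNA I will prepare purified PCR fragments for the first intron, the second and third together, and the fourth. Both mixes get all three at the same concentration, between 2 and 6 ng/µL each, plus 25 ng/µL of rescue cassette and 2.5 ng/µL of myo-2p::mCherry. Supplementing only the wild type could manufacture the very difference I am looking for.

There is no measured success rate to rely on, so expression checks come before brood counts. Using a tag or immunostaining that distinguishes the transgenic protein, I will examine gonads in ten or more animals across several lines, with the genomic reporter and unsupplemented lines for reference. I will blame the missing anchor only if the wild type rescues and a comparably expressed mutant does not.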